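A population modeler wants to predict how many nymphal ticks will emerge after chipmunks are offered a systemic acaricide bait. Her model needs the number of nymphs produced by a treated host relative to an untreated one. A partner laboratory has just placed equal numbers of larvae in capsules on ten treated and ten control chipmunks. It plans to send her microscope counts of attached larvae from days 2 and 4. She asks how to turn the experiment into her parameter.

Start with what changes a visible count. Let A2 and A4 be the larvae seen attached on the two days. Let F be those seen on day 2 that leave replete, L those that leave unfed or slip from view, and N those newly attached or newly visible. Then A4 = A2 − F − L + N, so A2 − A4 = F + L − N.

The number that actually complete feeding is R = F + U, where U counts successful feeders missed on day 2. The subtraction omits U, which can be large, and is further reduced by N. On treated hosts, dead larvae stay attached and F is small, so a few newly seen larvae can erase the difference while R remains positive. Efficacy then looks complete, and the model wrongly predicts no nymphs from treated hosts.

The two counts cannot reveal U or N, and evidence on the size of the bias is too thin to supply a correction. The laboratory must measure R directly.

1. Cage each chipmunk separately on wire over a water moat today. Collect twice daily through day 4, and beyond if live larvae are still feeding, tallying replete and flat larvae separately.
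2. Average R across control hosts to obtain C and across treated hosts to obtain T. Feeding efficacy is 100 × (C − T) / C.
3. Since a fed larva may still die, hold the collections for about eight weeks and recompute C and T as nymphs per host. This T / C is the model parameter.
4. Estimate uncertainty across hosts, and report how many yielded replete larvae. One underdosed chipmunk can contribute all of T, so compare each treated animal's plasma drug level with its yield.
5. Confirm that R exceeds zero for every control, and compare the proportions of applied larvae accounted for, because unequal losses distort the ratio.

The modeler should label the parameter as a capsule estimate that still needs field validation.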